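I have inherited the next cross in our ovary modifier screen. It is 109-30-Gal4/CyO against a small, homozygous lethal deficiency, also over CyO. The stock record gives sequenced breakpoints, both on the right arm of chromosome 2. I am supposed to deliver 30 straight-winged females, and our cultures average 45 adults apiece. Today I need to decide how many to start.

I should first ask whether this deletion removes the driver's host gene. Because 109-30-Gal4 is an insertion in *sickie*, I count it as a *sick* mutant chromosome. Over lethal sick^NP0608, it yields practically no adults. But *sick* lies on the left arm, and my deficiency is confined to the right, so it leaves that gene intact.

The usual one-third expectation therefore stands. I need 2 × 30/(45 × 1/3) = 4 cultures on average. I will start five, along with a driver-only control cross.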